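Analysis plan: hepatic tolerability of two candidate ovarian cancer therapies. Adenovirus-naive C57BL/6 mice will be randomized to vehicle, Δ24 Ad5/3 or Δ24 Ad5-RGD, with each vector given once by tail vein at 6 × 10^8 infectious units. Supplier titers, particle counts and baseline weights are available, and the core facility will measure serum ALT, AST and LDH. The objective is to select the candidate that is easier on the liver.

A ranking from one bleed could favor the more toxic candidate. Late sampling misses the transient rise accompanying capsid-associated Kupffer cell death, while early sampling misses potentially severe injury linked to hepatic viral gene expression. We will therefore sample every group at both 12 and 48–72 hours, applying one-way ANOVA with Tukey's test at each time. A finding of tolerability requires acceptable values at both. The early-only pattern of some vectors in BALB/c mice will not be assumed. Because laboratories' findings conflict, a vehicle-controlled pilot will check our timing.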